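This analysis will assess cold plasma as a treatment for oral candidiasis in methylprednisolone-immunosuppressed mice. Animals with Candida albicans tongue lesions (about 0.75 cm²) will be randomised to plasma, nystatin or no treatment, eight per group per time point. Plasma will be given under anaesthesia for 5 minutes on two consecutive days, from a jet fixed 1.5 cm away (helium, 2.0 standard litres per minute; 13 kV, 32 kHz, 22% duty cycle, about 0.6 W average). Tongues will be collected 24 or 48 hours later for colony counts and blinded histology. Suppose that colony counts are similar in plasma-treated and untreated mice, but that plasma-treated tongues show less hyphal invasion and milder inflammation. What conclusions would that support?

Colony counts and histology will be read as measures of different things. Counts estimate the viable fungus recovered from the tongue, including cells sitting on its surface, whereas sections show how far hyphae have penetrated and how the tissue has responded. Invasion can therefore fall without a detectable change in counts. Each outcome will be compared with untreated mice at the same time point, with nystatin showing how the model responds to a standard antifungal.

A stationary jet on so small a tongue raises the question of heating. Helium at 2.0 standard litres per minute carries roughly 0.03 W per degree of warming, so even if the entire 0.6 W became heat in the gas, it would rise by only about 20 °C. Starting from room temperature, that gives a rough ceiling of 40 °C, before it mixes with air over the 1.5 cm gap. Evaporation and blood flow also remove heat from the tongue, making a burn in five minutes very unlikely. Thermal injury would also tend to produce ulceration, necrosis and more inflammation, the opposite of the supposed finding. Heating therefore does not alter the interpretation.

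Randomisation and blinded scoring support attributing the histological difference to treatment. Similar counts in groups of eight will be reported with confidence intervals, since a modest reduction could go undetected. The milder inflammation could follow from reduced invasion or from a direct effect on the host, and these measurements do not separate the two.

The result would support the conclusion that two plasma treatments reduce hyphal invasion and tongue inflammation in these immunosuppressed mice at 24 to 48 hours, without measurably lowering viable Candida burden. It would be reported as a short-term reduction in disease severity, with the infection still present.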